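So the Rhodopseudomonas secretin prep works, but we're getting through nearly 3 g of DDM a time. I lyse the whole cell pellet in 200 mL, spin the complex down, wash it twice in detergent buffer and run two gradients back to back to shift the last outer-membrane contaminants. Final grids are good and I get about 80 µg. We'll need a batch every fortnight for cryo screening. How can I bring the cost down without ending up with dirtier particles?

Break the cells without detergent and solubilise only the membranes. I'd guess about 2 g of your DDM goes into that 200 mL lysate, so that's where the big saving is.

Use a French press or similar, clear unbroken cells at about 8,000 g, and collect membranes at 150,000 g for an hour. Resuspend at 5 to 10 mg/mL protein and extract with 1% DDM. If that comes to 40 to 60 mL, you'll use 0.4 to 0.6 g. Keep at least a gram of DDM per gram of protein, preferably two, because skimping leaves vesicles and dirtier grids. Retain any lysozyme step, and blot the low-speed pellet, as secretins can stay attached to cell wall.

Next, check your washes and gradients. After extraction, 0.02 to 0.05% DDM is usually enough, given a CMC of about 0.009%. If the washes currently contain much more, they may be doing real cleaning, so leave the first one strong and reduce the rest. Keep both gradients for now, since they remove a known contaminant and cost little at that concentration.

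If those last contaminants are OmpA-like wall-binding proteins, peptidoglycan fragments may be holding them in particles that sediment with the secretin. The wall is easier to digest after extraction, so try adding 0.5 mg/mL lysozyme and 5 mM EDTA to the first wash for 15 minutes at 37 °C before repelleting. It may not help in your species, so test it on half a prep and see whether one gradient then suffices.

If the cells are grown phototrophically, much of your detergent goes on dissolving photosynthetic membranes. Separating those from the denser outer membrane on a detergent-free sucrose gradient should cut consumption further. Alternatively, extract with Triton X-100 and exchange into DDM during the washes and gradients. That is cheaper still, but needs more validation because it can strip partners or carry through to the grids.

Split your next batch between the old and membrane-first methods, and compare yield per gram of cells, a silver-stained gel and negative stain. Once it matches, make membranes in bulk and store aliquots at −80 °C. At about 3 µL per grid, you may also find that snap-frozen aliquots of one prep cover two screening sessions, provided a test thaw looks good.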